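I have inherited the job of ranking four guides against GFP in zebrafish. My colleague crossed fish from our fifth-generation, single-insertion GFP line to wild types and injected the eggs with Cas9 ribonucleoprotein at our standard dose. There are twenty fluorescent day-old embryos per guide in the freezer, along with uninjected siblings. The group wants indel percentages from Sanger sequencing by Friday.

Whole-embryo lysis is the usual preparation, and its weakness is that it collects cytoplasmic DNA too. That matters when the target is an injected plasmid, whose unedited cytoplasmic copies can hide indels and call for nuclear isolation and doubled ribonucleoprotein. These embryos inherited their GFP on a chromosome, however, so the target is already nuclear and nothing of that kind dilutes it. The standard dose was appropriate. I will lyse them whole, amplify the target, and rank the guides with TIDE against the uninjected siblings.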